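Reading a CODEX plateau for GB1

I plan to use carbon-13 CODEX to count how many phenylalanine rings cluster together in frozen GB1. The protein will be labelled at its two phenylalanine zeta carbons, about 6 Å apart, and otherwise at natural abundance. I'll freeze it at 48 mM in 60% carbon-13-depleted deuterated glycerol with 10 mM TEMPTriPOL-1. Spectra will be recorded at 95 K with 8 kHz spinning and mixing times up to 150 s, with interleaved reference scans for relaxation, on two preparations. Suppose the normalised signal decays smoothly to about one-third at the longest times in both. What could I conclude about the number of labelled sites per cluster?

Let's start with what CODEX counts. If magnetisation spreads evenly over n differently oriented carbons, the fraction remaining on its original site is 1/n. Our two labels, 6 Å apart, should give one-half, and one-third would ordinarily suggest three sites. But spin diffusion can involve any nearby carbon-13, whether we put it there or not.

So we count the others. GB1 has roughly 270 carbons, which at 1.1% abundance means about three extra carbon-13 nuclei per molecule. Both rings sit in the core, so these are often as close to a label as its partner is. Shift differences slow the exchange, but at 8 kHz with proton assistance, 150 seconds gives ample opportunity. We need only about one extra participating spin to turn one-half into one-third. Depleted glycerol removes solvent carbons but leaves these, and the reference scans correct relaxation without fully cancelling this exchange. Both preparations would share the bias.

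Could neighbouring proteins contribute? At 48 mM, their centres average roughly 33 Å apart, so buried labels will seldom be close enough. Crowding during freezing could add a slow tail, but good glass formation in 60% glycerol makes this secondary.

We therefore cannot conclude that there are three labelled sites per cluster. The likeliest reading is the known pair plus natural-abundance carbons, and one-third may not even be a true plateau. To get a count, we should measure the background decay with a singly labelled protein and include it in the fit, or use carbon-13-depleted protein. We would then expect a plateau near one-half, meaning two sites.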